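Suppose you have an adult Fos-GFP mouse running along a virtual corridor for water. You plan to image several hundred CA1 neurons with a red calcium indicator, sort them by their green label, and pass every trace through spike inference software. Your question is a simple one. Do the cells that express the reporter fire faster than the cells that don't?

With one scale, you are assuming that a spike looks equally large in both groups. In slices from young mice, using Cal-590 dextran after Fos induction, it doesn't. Marked cells give smaller peaks for the same spikes, although their decay looks ordinary. That isn't established for your running adult, but you must check, because hundreds of cells would just give you a more precise biased answer. Even equal transients could conceal unequal firing.

So patch and image both kinds of cell in several animals, under your recording conditions. Drive 1, 3, 5, 7 and 9 spikes at 50 Hz with 4-ms pulses. Compare peak and area per spike, and how many spikes your software finds at realistic noise.

If they match closely, share the settings. If they don't, try dividing your marked-to-unmarked ratio of area per second by the corresponding ratio of area per spike. Treat that as provisional, since it presumes near-linear responses and a calibration that holds during the run.

Can't calibrate? Record spikes electrically. Can't do that either? Then write your conclusion about fluorescence.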